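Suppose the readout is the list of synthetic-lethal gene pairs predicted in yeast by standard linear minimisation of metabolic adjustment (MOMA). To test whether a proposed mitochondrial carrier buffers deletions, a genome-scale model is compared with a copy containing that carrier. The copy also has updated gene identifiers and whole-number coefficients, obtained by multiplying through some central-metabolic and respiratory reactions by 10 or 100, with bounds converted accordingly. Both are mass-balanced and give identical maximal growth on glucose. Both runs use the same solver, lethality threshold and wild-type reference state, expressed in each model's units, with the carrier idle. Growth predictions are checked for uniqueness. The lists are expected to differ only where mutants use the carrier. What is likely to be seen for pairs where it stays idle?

I need to know whether the two models pose the same optimisation problem when the carrier carries no flux. Updated gene identifiers change nothing as long as they are simply relabellings. The solver, threshold and physical reference state are shared, and the uniqueness check deals with alternative optima giving different growth rates within a model.

The whole-number coefficients look equally harmless at first. Multiplying a reaction through by 10 means that the same chemical conversion is represented by a flux one tenth as large. With bounds converted, the physically feasible states are unchanged, which fits the preserved mass balance and identical maximal growth.

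But MOMA chooses among those states by minimising the sum of absolute flux differences from the wild type, and the standard form weights every numerical flux equally. A physical change that costs 1 in the original costs only 0.1 or 0.01 in a rescaled reaction. Converting the reference puts the starting point in the right place, but does not restore the cost of moving away from it. The copy therefore has a different objective, in which adjusting those central-metabolic and respiratory reactions is cheap.

Could that change the chosen state? If a mutant can either reroute through respiration at a cost of 20 or cut growth and its associated fluxes at a cost of 5, it cuts growth. Rescale the rerouting reactions tenfold and their cost becomes 2, so it reroutes instead. Each solution can be unique, and neither needs the carrier. Since these pathways carry large fluxes and respond to many deletions, I cannot treat the effect as negligible.

Pairs with no feasible way to grow above threshold will stay lethal under either weighting. The vulnerable calls are those where growth is feasible but depends on which adjustment MOMA prefers. Single-deletion calls can also shift, changing which pairs count as synthetic. I cannot tell the number or net direction of changes without running it.

I therefore expect the lists to differ even for some pairs where the carrier stays idle, with both gains and losses possible, and those differences would not show buffering. I will make the comparison within one model, adding the carrier to the original scaling and running the deletions with its bounds open and then fixed at zero.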